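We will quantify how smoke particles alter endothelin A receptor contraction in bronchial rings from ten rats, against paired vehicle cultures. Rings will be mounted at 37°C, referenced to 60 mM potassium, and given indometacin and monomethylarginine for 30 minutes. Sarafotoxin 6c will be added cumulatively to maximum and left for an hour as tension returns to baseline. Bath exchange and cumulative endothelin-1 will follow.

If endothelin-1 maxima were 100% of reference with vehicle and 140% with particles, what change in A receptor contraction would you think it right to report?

Endothelin-1 contracts bronchial smooth muscle through both A and B receptors, whereas sarafotoxin 6c is highly selective for B receptors. Prolonged exposure to a maximal sarafotoxin concentration desensitizes the B receptors, leaving the subsequent endothelin-1 curve to report A receptor contraction. Indometacin and monomethylarginine limit modulation by prostanoids and nitric oxide, and the potassium reference accounts for differences in each ring's contractile capacity.

For B receptors to explain the difference, a substantial population would have to escape desensitization or recover after the bath exchange. Here, tension returns to baseline while a maximal concentration of agonist is still present, which is good functional evidence that their response is exhausted. Washing should not quickly restore it, because sarafotoxin dissociates slowly and activated B receptors are internalized and largely degraded. With endothelin-1 following directly, there is little time for replacement, and recovery sufficient to add 40% of the potassium response is unlikely.

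It is therefore right to report that particle exposure increased maximal A receptor-mediated contraction from 100% to 140% of the potassium reference. That is an increase of 40 percentage points, or 1.4 times the vehicle response. Give the mean paired difference with its confidence interval, using the ten rats as the independent units.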